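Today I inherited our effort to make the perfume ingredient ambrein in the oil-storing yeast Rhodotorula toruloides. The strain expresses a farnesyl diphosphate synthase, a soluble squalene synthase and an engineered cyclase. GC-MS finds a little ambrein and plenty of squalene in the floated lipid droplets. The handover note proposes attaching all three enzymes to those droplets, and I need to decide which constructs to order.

The ambrein peak arises when cyclase reaches squalene, which partitions into oil. Anchoring could improve that access, but additional anchored enzymes may crowd the cyclase off the limited surface and erase much of the gain. I will order single fusions first, beginning with the cyclase facing inward and, separately, facing the cytosol. Its partners will stay soluble. Afterward I can combine whichever fusions help alone. Co-anchoring has not hurt in every lab, so I will check by measuring each combination beside my best single fusion and the parent.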